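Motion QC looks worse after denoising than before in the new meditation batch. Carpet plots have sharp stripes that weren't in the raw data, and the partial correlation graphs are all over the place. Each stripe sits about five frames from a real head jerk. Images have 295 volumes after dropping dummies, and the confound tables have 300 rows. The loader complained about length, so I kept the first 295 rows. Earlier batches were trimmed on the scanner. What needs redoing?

Redo the confound regression and everything after it for this batch, using the last 295 rows. The dummies came off the start of the images, but you trimmed the end of the tables, so every regressor lags by five frames. That leaves the real jerks in and injects new artifacts five frames later, which are your stripes.

- Confirm that all five volumes were dropped from the start, then drop the first five table rows, using confounds.iloc[5:] in pandas or confounds(6:end,:) in MATLAB.
- Rebuild censoring masks and spike regressors from the corrected tables, and remove any dummy-volume indicator columns that are now all zero.
- Denoise again from the preprocessed images, since the current denoised files contain the injected artifacts.
- Regenerate parcel series, partial correlations, graph measures, QC and exclusions, along with any penalty tuning or group results that included this batch.

Realignment and normalization can stay. Earlier batches should be fine too, because their images and tables both began after the scanner's trimming.

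Try one high-motion run first. Framewise displacement peaks should line up with DVARS peaks from the images before denoising, and the new stripes should vanish afterward. If an offset remains, cross-correlate those two traces and check whether the loader also drops volumes. Finally, make the dummy count one per-batch setting that trims both images and tables.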